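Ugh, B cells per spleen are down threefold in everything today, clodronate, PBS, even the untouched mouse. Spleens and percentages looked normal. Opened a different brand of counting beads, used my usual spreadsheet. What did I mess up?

Most likely your spreadsheet still has the old beads' concentration. Beads three times as concentrated would give exactly this drop, and the data would be fully recoverable.

1. Enter the new lot's concentration and the volume you added, checking whether the label is per µl, per 50 µl or per ml. Cells per spleen equals cell events divided by bead events, times beads added, divided by the fraction of spleen in the tube.
2. If that was already right, check the bead gate, since the new beads may sit elsewhere and debris counted as beads lowers your totals. Run beads alone and gate on fluorescence.

If neither explains it, count leftover suspension on a haemocytometer and multiply by your B cell fraction. Today's percentages are usable either way.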